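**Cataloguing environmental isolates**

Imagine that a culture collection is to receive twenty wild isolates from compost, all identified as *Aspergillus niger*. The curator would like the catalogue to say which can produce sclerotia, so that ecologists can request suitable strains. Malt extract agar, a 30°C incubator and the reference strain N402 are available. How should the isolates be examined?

The usual approach is to inspect plain malt extract plates, but this can list capable strains as non-producers. Adding 1% (v/v) Triton X-100 induces sclerotia in N402 and, to some degree, in most wild *A. niger* strains.

Spread about 25–100 conidia of each isolate on malt extract agar with and without Triton, including N402 on the same batch. Incubate at 30°C and inspect on days 6 and 14. Catalogue spontaneous and Triton-induced formation separately. Where an isolate grows adequately without sclerotia while N402 responds, write "none under these conditions".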